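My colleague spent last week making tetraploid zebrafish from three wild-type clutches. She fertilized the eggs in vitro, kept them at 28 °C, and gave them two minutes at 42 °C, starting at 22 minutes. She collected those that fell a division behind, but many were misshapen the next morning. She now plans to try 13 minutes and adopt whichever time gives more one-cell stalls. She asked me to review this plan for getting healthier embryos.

I told her that neither the number of stalls nor the cleavage that stalls reveals whether embryos will be healthy. That depends on what the zygote is doing when heated. At 13 minutes its pronuclei are converging, and at 22 it is entering mitosis. Both stages tolerate heat badly. The safest moment lies between them, in about two minutes separating fusion from prophase. She should start at 18 minutes, run siblings at 16, 20 and her two original times, keep clean one-cell and two-cell stalls alike, and choose by normal morphology at one day.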